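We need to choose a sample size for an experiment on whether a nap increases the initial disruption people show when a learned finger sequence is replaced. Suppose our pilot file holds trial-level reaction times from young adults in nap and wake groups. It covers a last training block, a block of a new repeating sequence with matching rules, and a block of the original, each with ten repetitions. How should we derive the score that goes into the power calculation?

The usual input is the transfer average minus its neighbours' average, which understates initial cost whenever performance recovers within the block. Recovery is plausible because anticipatory gaze can begin shifting within two or three repetitions of each switch, though the size of any reaction time bias remains undetermined.

Take a simplified case in which slowing is C for two repetitions and C − A for the remaining eight. The transfer excess averages C − 0.8A. If the return block averages R above training, the contrast becomes

C − 0.8A − R/2.

A group difference therefore mixes differences in C, A and R.

Graph median correct times per repetition. Estimate A as the transfer block's first two repetitions minus its last two, less the same difference in training. Check the return block likewise. If early slowing is meaningful, try estimating C as transfer's first two repetitions minus training's first two.

That estimate is unvalidated and noisier, so examine its split-half reliability. Calculate power for both scores, each with its own variance, and make C primary only if it is reliable.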